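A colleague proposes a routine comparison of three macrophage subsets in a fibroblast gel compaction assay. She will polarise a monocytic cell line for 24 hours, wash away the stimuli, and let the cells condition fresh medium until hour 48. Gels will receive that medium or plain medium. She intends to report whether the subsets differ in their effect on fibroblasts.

The wash sensibly removes the stimuli, but it also discards secretions that this plan never tests. For at least one human line, with dermal fibroblasts in anchored collagen, first-day medium gives compaction rising from M1 through M2a to M2c. Second-day medium shows no clear ordering. It still reduces compaction relative to plain medium, so her assay could appear to work well while wrongly suggesting that the subsets are equivalent.

She should retain the medium removed at hour 24 and test it beside the later collection. Because LPS plus IFN-γ has its own effect on compaction, she also needs each subset's stimuli incubated for a day without macrophages. All groups should share one serum concentration and be read at 72 hours.

Separation in late medium would justify her original choice. Separation only in early medium, unmatched by the stimuli alone, would call for measuring three early batches and rebuilding their average factor concentrations without stimuli.

I recommend proceeding once the early and stimuli-only groups have been added.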